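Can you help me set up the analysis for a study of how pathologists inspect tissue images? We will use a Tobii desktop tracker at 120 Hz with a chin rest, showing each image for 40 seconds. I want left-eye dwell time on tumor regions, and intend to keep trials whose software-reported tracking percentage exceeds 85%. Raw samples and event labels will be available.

Calculate left-eye coverage for every trial first: count raw samples with positive pupil diameter and no blink label, then divide by 4,800. Find the longest blink or gap too.

On head-free SMI RED250 recordings, long gaps pass as blinks, and near-perfect tracking ratios can conceal losing about a third of one eye's signal. That isn't established for your setup, but it would shorten your dwell times, because gaze disappears too.

If only normal blinking separates coverage from your percentage, keep your screen. Otherwise, screen on coverage and start by trying a 5,000 ms blink limit.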